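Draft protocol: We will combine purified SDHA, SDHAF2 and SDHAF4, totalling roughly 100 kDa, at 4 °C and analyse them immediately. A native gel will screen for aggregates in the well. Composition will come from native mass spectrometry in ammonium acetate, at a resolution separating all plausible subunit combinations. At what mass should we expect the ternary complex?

Comments: Loss of SDHAF2 on warm standing is covered by prompt, cold handling. Identifying something by size invites another doubt, since an impostor may measure the same. In plant genotyping, a related locus can yield a PCR band indistinguishable from the intended one.

Such mistakes require overlapping readings. On native gels, SDHAF4 oligomers can join SDHA–SDHAF2 near 100 kDa while the trimer runs near 150. Reports vary, so gel assignments need checking with purified complexes and lone components. Your assignment, however, comes from mass and charge. An extended shape adds no mass, and the alternatives are resolved.

1. Sum the construct masses, including any bound cofactor.
2. Acquire the spectrum with your usual calibration and gentle settings.
3. Expect any intact trimer at that summed mass, and assign it as planned.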